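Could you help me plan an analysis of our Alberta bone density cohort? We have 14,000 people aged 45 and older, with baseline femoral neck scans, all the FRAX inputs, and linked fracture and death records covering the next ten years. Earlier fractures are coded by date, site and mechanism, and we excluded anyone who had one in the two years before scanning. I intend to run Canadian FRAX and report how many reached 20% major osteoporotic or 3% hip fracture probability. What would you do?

I would use your site and date codes to correct the probabilities before classifying anyone. The prior fracture input is binary, and even with bone density it leaves risk too low in people with old clinical vertebral or multiple fractures.

1. **Build the histories.** Count clinically diagnosed low-trauma fractures, omitting skull, neck, hand, ankle and foot injuries. Make sure repeat visits for one injury count once. Flag clinical vertebral fractures, keeping symptomless imaging findings apart because the correction is not established for them.

2. **Calculate the starting scores.** Run Canadian FRAX with femoral neck density, setting prior fracture to "yes" whenever the count is at least one.

3. **Correct them.** For any two or more fractures, use major osteoporotic probability × 1.3 and hip probability × 1.7. For one clinical vertebral fracture, use major osteoporotic probability × 1.3 and the original hip probability. People with both vertebral and multiple fractures belong only to the first group. Those with one hip fracture, one other fracture or none keep their scores.

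4. **Classify.** Apply 20% and 3% to the corrected values. In the multiple fracture group, raw scores of about 15.4% or 1.8% will now be enough. Present the uncorrected counts as a sensitivity analysis.

5. **Check calibration.** Within each history group, estimate ten-year cumulative incidence with death as a competing risk, and divide it by mean predicted probability. A ratio above one indicates underestimation.

6. **Derive local factors if needed.** Compute those ratios from raw scores in a random two-thirds of the cohort, retain the ones whose confidence intervals exclude one, and confirm that they bring the ratios near one in the other third.

Those checks are worth doing because the factors have only been validated internally, in a largely female referral population. The hip factor is particularly uncertain, and people with exactly two fractures may have a smaller excess.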